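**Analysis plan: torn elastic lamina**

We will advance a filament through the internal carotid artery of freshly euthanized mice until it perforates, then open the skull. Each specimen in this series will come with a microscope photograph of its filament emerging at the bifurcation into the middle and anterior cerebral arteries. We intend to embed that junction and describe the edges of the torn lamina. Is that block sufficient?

Sampling only the bifurcation is customary, and it can miss the tear when a filament is advanced blindly and its exit is never seen. The filament can pierce the proximal intracranial internal carotid artery, and resistance does not reveal where it went.

Here, however, the exit will have been seen at the bifurcation in every animal analyzed, so the site is known. We will match each specimen to its photograph, cut the filament before removing the brain, and section the bifurcation as planned.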